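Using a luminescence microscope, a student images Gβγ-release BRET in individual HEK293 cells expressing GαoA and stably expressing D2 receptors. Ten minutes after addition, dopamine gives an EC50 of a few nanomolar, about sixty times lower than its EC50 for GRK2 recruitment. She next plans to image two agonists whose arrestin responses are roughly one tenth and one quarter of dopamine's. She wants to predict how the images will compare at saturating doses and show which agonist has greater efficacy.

**1. Should she expect two intermediate BRET changes?**
No. Both should reach about 95-100% of dopamine's. Its high potency indicates spare receptors, which let weak agonists saturate the sensor whichever instrument collects the light.

**2. How can she show the efficacy difference?**
She should compare maxima in a less amplified readout, such as arrestin recruitment or Gαi1 activation, at matched times.

**3. Is saturation guaranteed?**
No, the evidence across laboratories is mixed. She should also image aripiprazole. If that weak agonist matches dopamine, her GαoA maxima cannot rank efficacy.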